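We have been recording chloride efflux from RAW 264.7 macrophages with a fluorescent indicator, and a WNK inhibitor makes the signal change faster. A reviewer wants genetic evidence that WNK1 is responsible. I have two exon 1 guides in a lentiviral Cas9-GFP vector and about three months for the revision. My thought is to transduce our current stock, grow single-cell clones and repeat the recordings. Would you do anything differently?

The thing to establish before cloning Wnk1 knockouts is whether the parent can assemble an NLRP3 inflammasome. In immortalized macrophages that can, nulls appear to be selected against, probably because their greater ion loss leads to pyroptosis. RAW 264.7 cells do not express ASC, the adaptor that connects NLRP3 to caspase-1. Your current stock is therefore suitable, and chloride recordings do not require the missing adaptor.

Proceed as you proposed. Transduce with each guide separately and with a nontargeting control, sort GFP-positive cells, and grow 30–40 targeted clones. Sequence the cut site and confirm that the protein is gone, using a gradient gel and overnight cold transfer because WNK1 is large. A yield near 20% is a reasonable first guess, but your own screen will give a better figure for this line.

Record from nulls made with both guides and from several control clones, each with and without inhibitor. If the drug acts through WNK1, the knockouts should resemble treated controls and show little further response to it.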